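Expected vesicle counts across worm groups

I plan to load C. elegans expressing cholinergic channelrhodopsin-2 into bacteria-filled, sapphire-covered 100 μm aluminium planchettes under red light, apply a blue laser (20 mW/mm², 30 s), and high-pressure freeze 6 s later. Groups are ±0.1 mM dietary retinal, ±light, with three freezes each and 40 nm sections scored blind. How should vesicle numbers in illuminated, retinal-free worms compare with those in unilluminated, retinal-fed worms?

Your two controls lack channelrhodopsin activation for different reasons. Worms need supplied retinal to make the channel appreciably functional, and red loading light barely excites it. However, only one group receives the laser, so its side effects would not cancel.

Heating is one possibility. You deliver 0.6 J/mm², but worms and sapphire absorb little, while aluminium reflects most and conducts the rest away. With the planchette seated in a metal holder, I would roughly estimate a few degrees at most, too little to deplete vesicles in 30 seconds. Blue light also triggers LITE-1-dependent escape without added retinal, and prolonged exposure causes damage. To change your counts, though, this brief exposure would have to disrupt terminals or drive release well beyond recycling. Escape locomotion is within the range these synapses normally sustain, unlike continuous channelrhodopsin drive.

You should therefore expect similar vesicle numbers in the two groups, both near the resting level. Your unilluminated, retinal-free worms provide the check, since comparing them with each control isolates light and retinal separately. Depletion, especially of docked vesicles, and large endocytic structures should be confined essentially to cholinergic terminals in worms given both retinal and light.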